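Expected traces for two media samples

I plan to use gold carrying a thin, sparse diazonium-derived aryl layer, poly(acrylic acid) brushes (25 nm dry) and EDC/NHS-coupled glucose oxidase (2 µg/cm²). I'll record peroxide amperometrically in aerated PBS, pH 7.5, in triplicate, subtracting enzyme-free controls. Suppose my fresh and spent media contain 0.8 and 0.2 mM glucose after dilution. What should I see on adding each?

Glucose oxidase uses oxygen to convert glucose to gluconolactone, releasing one peroxide per glucose. With the gold held at a peroxide-oxidizing potential, roughly +0.6 to +0.7 V against Ag/AgCl, the current follows the rate of that reaction. A thin, sparse aryl layer leaves gold accessible, and the brush swells at pH 7.5, so glucose and peroxide should cross it quickly.

Both concentrations are far below the enzyme's Michaelis constant for glucose, which is roughly 10–30 mM, so the rate should be nearly proportional to concentration.

You might wonder about oxygen, since aerated buffer holds only about 0.25 mM, less than the glucose in your fresh sample. What matters, though, is consumption relative to supply. At a nominal 100 U/mg, your loading would consume roughly 0.1 nmol/cm² per second at 0.8 mM glucose, and probably less after coupling. Gentle stirring can supply roughly ten times that, and oxidizing the peroxide returns some oxygen to the film. Oxygen depletion should therefore barely compress the larger response.

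Medium components that oxidize directly on gold may add a step of their own, which your enzyme-free controls will account for when run with each medium. The absolute glucose current depends on retained enzyme activity and peroxide collection. A rough estimate is of the order of microamps per square centimetre, but those factors largely cancel in the ratio.

On each addition, you should see the anodic current rise and settle to a plateau within seconds to tens of seconds, depending mainly on mixing. After subtraction, the fresh medium should give a step about four times as high as the spent medium.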